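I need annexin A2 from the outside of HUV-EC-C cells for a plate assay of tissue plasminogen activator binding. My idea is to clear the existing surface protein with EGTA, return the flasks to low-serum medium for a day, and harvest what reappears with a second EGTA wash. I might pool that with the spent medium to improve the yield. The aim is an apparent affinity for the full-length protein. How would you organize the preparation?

The natural move is to add a plasmin inhibitor to the flasks and assume the harvest is protected. On these cells that only weakens a 33 kDa fragment, and chymostatin by itself also leaves some behind. Together they keep the surface protein almost wholly at 36 kDa. With just one, you would be fitting a binding curve to a mixture of forms.

1. Rinse the cells and strip them with 10 mM EGTA in Hank's solution without calcium or magnesium, for 20 minutes at 4°C.

2. Culture them for 24 hours in medium with 2% serum, 30 µM chymostatin and 0.66 µM α2-antiplasmin. Having both inhibitors present throughout recovery matters most. Keep a small dish without them for comparison.

3. Remove the medium and keep it separate. The treatment increases the annexin A2 released there, including one fragment of about 33 kDa, so pooling would put cleaved protein back into your preparation.

4. Rinse gently with cold calcium-containing buffer to remove serum and free inhibitors. Elute under the same conditions as in step 1, and spin out any loose cells.

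5. Lyse the remaining cells immediately to provide a size reference.

6. Blot eluate, lysate and medium with a C-terminal antibody. Look for a sharp eluate band level with the lysate band, and examine the region beneath it for fragments.

7. Exchange the eluate into your assay buffer to remove EGTA, and quantify the annexin A2 you recovered.

Describe this material as the 36 kDa form, since loss of a few N-terminal residues might not change its migration. If your interpretation requires those residues, verify them separately, for example by mass spectrometry.

Take only the eluates that pass the blot into the binding assay, and if you need more protein, grow more flasks and leave the medium out.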